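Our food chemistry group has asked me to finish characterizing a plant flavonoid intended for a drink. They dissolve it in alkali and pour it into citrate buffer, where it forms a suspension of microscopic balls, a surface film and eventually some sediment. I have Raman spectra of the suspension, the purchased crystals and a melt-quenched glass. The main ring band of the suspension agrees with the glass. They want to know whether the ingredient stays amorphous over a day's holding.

A Raman band reports a bond's local surroundings, and those can be similar in a glass and a crystal. So this agreement weighs only against the purchased form. I could be looking at another crystal form that has taken over the balls and kept their contours. I know of thin evidence for that, from a single drug, and must find out directly for this flavonoid.

My priority is a separate search for order wherever material collects. I'll draw film, suspension and sediment just after mixing, at ten and thirty minutes, and at intervals until the next day. Each goes immediately, undried, onto a rotating stage between crossed polarizers. Very small crystals could escape me there, so doubtful samples also need diffraction as wet pastes. Drying first might create or destroy the form I'm after.

Alongside that, I'll compare the full spectral range with the glass, watching for extra shoulders and displaced peaks. I'll average about five differently oriented crystals for the reference, since orientation alters intensities.

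I'll repeat this on fresh batches. "Stays amorphous" will require no detected order and a complete glass match at every location and time.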